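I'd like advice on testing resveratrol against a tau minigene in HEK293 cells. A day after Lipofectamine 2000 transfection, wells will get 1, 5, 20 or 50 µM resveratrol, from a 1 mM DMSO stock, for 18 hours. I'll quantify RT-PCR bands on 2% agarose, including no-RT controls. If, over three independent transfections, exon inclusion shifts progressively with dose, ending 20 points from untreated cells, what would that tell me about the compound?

The final number depends on what reaches the cells, what they splice, and which RNA survives to become a band. The first step is the dilution. From a 1 mM stock, 1, 5, 20 and 50 µM resveratrol bring in 0.1, 0.5, 2 and 5% DMSO. Some resveratrol will oxidise, bind serum protein or be conjugated over 18 hours, while essentially all the solvent remains. Untreated cells receive neither, so drug and solvent rise together.

At 0.1%, DMSO would probably matter little. At 2 to 5%, it can alter transcription and splice site choice, and 5% adds roughly 0.7 M solute to cells recovering from lipofection. Some are likely to detach and leave with the medium, so the harvested RNA comes from stressed survivors. A progressive 20-point shift is plausible from this exposure alone, and independent transfections would faithfully reproduce it.

The RNA then becomes cDNA and PCR product. The no-RT controls check for amplification of carried-over plasmid. Shorter products can amplify better, longer ones bind more stain, and some strands end up in heteroduplexes. These effects can distort the absolute inclusion percentage, but with modest cycle numbers and unsaturated bands they are unlikely to create an ordered shift of this size.

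The result would therefore show that resveratrol plus DMSO changes the minigene's isoform ratio, without establishing any effect of resveratrol itself. A 50 mM stock, which is within its solubility, would deliver the top dose in 0.1% DMSO. Every well, including a vehicle control, should be brought to that percentage, with viability checked at harvest. A dose response that persists against this control would support an effect of resveratrol on tau minigene exon inclusion.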